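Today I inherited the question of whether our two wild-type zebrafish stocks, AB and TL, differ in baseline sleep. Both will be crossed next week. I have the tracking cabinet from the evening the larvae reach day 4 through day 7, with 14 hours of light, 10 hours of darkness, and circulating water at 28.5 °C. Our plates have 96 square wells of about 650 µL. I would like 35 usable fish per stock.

The biggest decision is how to handle three days of evaporation. I could pipette water back every morning, but concentration goes as 1/(1 − f), where f is the fraction lost. A well that fell from 650 to 520 µL would become 25% saltier, then snap back when I arrived and disturbed the fish.

I will therefore use optical qPCR film. Covering the wells feels risky for oxygen, but larvae this young evidently tolerate it, and their behavior is said to hold up better. There is no firm figure for that, and steady salt is a plausible cause that has not been tested.

This week I will seal a trial plate to see how often I trap bubbles. Those wells can track badly and have to go, so if 48 fish per stock will not leave 35, I need a second run.

On the evening of day 4, I will load the larvae singly, intermixing the stocks, and add embryo medium up to the rims. After drying the rims, I will roll the film on from one side, press around all the wells, and mark bubbles on my plate map. With the plate in the bath, I will choose thresholds by matching detected movement to video, with lights on and off.

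From then on the cabinet stays shut, with no food, water, or medium changes. I can watch temperature and tracking from outside. On day 7, I will look over the fish and strike out leaking or newly bubbled wells before comparing stocks.

Sleep will mean 60 seconds or more of unbroken stillness, plotted alongside activity for each day and night. Both stocks should keep lively days to the end. Fading would send me to check health, temperature, and the film, and then to compare sealed siblings with refilled ones.

A longer run, older fish, smaller wells, or different film would need a pilot. Dosing midway would mean open wells and daily water for both stocks.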